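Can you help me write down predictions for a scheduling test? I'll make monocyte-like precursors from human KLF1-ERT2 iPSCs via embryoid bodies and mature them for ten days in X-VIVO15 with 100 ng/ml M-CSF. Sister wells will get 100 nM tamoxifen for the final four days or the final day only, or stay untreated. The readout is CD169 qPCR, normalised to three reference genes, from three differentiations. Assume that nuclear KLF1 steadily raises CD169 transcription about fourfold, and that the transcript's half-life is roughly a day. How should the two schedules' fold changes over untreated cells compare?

Picture what one of your macrophages experiences after dosing. Ligand enters, KLF1-ERT2 is released from its chaperones and accumulates in the nucleus, and CD169 transcription rises. The message then builds towards its new steady state, closing half the remaining gap with each half-life. With your assumptions, the fold change after t days is 4 − 3 × (1/2)^t. A cell harvested after one day is therefore halfway through its rise, while one harvested after four days has nearly finished.

The first thing I'd consider is whether the cell spends the whole interval induced. Tamoxifen is a weaker ERT2 ligand than its 4-hydroxy metabolite, but your assumed fourfold drive already covers potency, leaving the delay before it starts. A lag of roughly two to four hours would lower the one-day value from 2.5 to about 2.3 or 2.4 and barely touch the four-day value. At the other end, the cell stays induced provided any feed includes tamoxifen, and a few minutes of washing before lysis costs almost none of a transcript with a one-day half-life.

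The cell also sees tamoxifen as a drug in its own right, and sees it for longer on the four-day schedule. To erase the predicted gap, that extra exposure would have to suppress CD169 by about a third relative to your reference genes. That seems unlikely at 100 nM, since tamoxifen's broad lipid and stress effects mostly appear at micromolar concentrations. Treated parental cells would help you attribute the response to KLF1, but I wouldn't adjust the prediction for this.

I'd write down about 3.8-fold over untreated for the final four days and about 2.5-fold, perhaps slightly less, for the final day. The longer schedule should give roughly 1.5 times as much CD169 message, or about 0.6 of a qPCR cycle, simply because the transcript has had longer to accumulate.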